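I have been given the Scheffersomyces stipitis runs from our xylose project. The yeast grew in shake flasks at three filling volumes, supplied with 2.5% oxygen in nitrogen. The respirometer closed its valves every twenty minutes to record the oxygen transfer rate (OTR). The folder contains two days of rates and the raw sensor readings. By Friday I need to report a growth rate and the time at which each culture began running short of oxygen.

The feed holds only about an eighth of the oxygen in air. Any given uptake therefore takes eight times the share from the headspace. Oxygen will dip during closures and sag across cycles as respiration builds, reducing the driving force for transfer. I should expect hours of rounding before each plateau. Reporting the plateau time would put the shortage much too late.

I'll plot ln(OTR) against time, take the growth rate from the straight section, and mark the first sustained departure as the onset. Including the shoulder would make the yeast look slower than it is.

Then I'll compare the raw dips with the predicted fraction, OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume), and inspect the drift separately.

If transfer is responsible, the fullest flasks should bend first and level off lowest. If they don't, I'll request a run with extra nutrients. Evidence for this shape in yeast is thin, and oxygen affinity could contribute, so I'll describe depletion only as a likely cause.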